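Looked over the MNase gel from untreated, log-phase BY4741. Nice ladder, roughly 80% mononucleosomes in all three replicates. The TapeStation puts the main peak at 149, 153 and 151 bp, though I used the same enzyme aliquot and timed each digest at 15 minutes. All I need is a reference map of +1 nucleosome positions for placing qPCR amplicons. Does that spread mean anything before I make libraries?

No, a 4 bp spread is within TapeStation sizing error, and about 80% mononucleosomes is a good digest. Small differences in end trimming barely move nucleosome centres, so go ahead with all three.

1. Make the libraries with the same size selection and minimal PCR.
2. Sequence paired-end, aiming for 5 to 10 million pairs each.
3. Call +1 positions from the midpoints of roughly 130 to 170 bp fragments, pooling the replicates once you've seen that they agree.
4. Centre amplicons of 60 to 90 bp on those positions, so both primers sit well inside the protected DNA.

Keep a little of each digest for testing primers alongside undigested genomic DNA.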